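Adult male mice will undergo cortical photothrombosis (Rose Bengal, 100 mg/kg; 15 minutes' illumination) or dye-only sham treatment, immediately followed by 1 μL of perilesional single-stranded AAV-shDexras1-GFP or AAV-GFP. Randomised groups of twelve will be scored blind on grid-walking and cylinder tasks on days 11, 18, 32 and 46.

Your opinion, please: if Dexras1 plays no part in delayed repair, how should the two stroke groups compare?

If Dexras1 has no role in delayed repair, the two stroke groups should perform alike, with more contralateral foot faults and greater forelimb asymmetry than shams, followed by similar partial recovery.

The timing of the injection deserves a thought. Dexras1 participates in NMDA receptor and nitric oxide signalling, so early knockdown could conceivably shrink the infarct and improve later scores without affecting repair. That would require the protein to be depleted while the tissue was still dying. Photothrombotic injury develops within hours, leaves little salvageable penumbra and is largely complete in a day or two. Single-stranded AAV must first uncoat, become double-stranded and express the hairpin, after which existing Dexras1 must turn over. Substantial knockdown takes roughly one to three weeks, far too late to protect that tissue. Both groups also share any damage from the injection itself.

The straightforward expectation therefore holds. The shDexras1 and GFP stroke groups should have comparable infarcts and overlapping grid-walking and cylinder scores on days 11, 18, 32 and 46, differing only by sampling variation.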